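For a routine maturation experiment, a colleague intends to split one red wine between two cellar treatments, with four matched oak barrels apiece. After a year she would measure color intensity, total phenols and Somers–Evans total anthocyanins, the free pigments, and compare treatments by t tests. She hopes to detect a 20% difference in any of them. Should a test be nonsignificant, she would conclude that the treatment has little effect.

The weak point is giving all three measures the same four barrels. In low-anthocyanin Touriga Franca after a year in new, medium-toast French oak, the between-barrel coefficient of variation (CV, standard deviation divided by mean) is 30–50% for Somers–Evans anthocyanins, around ten times that of the other two. Repeat assays there vary by only about 15%, so extra repeats cannot stand in for barrels. How far this extends to other reds has yet to be settled. If hers is similar, she would usually miss a true 20% change and wrongly dismiss the treatment.

She should prepare as follows.

1. Find five or six matched barrels of comparable wine near the final age, and take two separate draws from each.
2. Run Somers–Evans in triplicate, with each barrel's draws on different days. Record color and phenols too.
3. Measure the same samples by liquid chromatography or the pH-differential assay, which reads pigment color at two acidities. These can give CVs of 3–10% in other barrel-aged reds.
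4. Calculate a rough between-barrel CV for each measure, and compare paired draws.
5. Retain Somers–Evans if its CV is about 10% or less. If it is higher and draws differ as much as barrels, improve sample handling and day-to-day consistency, then repeat. If draws agree and Somers–Evans alone varies widely, try the alternative assay first. If draws agree and both vary widely, allow more barrels.
6. Calculate roughly 2 × (2.8 × CV/d)² barrels per treatment, with CV and the difference d in percent. This gives 80% power at 5% significance. For her 20% difference, a CV of 10% suggests four or five per treatment, while 40% calls for over sixty.

She should order barrels for the most variable measure she needs. If that costs too much, she should make color intensity the main outcome where it answers her question, and otherwise accept a wider interval on the anthocyanin difference.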